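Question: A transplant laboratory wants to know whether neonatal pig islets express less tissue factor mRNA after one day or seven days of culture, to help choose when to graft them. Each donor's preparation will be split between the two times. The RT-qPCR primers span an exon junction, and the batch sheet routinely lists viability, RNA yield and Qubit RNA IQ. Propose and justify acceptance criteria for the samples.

Model answer: Donor variation is the obvious concern, but splitting each preparation controls for it. More troublesome is that the groups may be unequally preserved, while the available records describe preservation only indirectly. If a surrogate measure stays high as material deteriorates, whatever has been destroyed gets counted as never having been there.

Day 1 islets still carry acinar cells, the likely source of RNase, whereas day 7 islets have largely lost them. Fragmentation could therefore make tissue factor mRNA look scarce on day 1, wrongly favouring early grafting. Normalization is no guarantee, because target and reference may break down at different rates.

Nothing on the batch sheet excludes this. In particular, IQ can give a passing score to badly degraded islet RNA that barely amplifies, so it cannot serve as a criterion until validated against electrophoresis. Day 1 RNA averages an RNA integrity number (RIN) near 3, with wide variation, and is presumed degraded until tested.

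Acceptance should require a Bioanalyzer or TapeStation trace before reverse transcription, with similar RIN within each pair, ideally at least 7. Samples below 5 should be excluded and reported. If day 1 fails throughout, compare day 3 with day 7 under the same criteria.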